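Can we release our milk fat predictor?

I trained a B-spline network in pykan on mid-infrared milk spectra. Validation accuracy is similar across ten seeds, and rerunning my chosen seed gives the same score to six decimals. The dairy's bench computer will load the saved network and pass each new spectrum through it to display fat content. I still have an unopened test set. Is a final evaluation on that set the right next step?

Your bench computer runs the saved spline network itself, so yes. A repeatable score becomes misleading when someone converts a pykan network into a symbolic equation and assumes that the equation is equally repeatable. That extra step can vary badly under one seed, and it calls for repeated conversions checked against the network. Your predictions never pass through it. Evaluate the chosen network once on the test set, report the validation spread across seeds, and release that checkpoint with its preprocessing if it meets the dairy's accuracy requirement.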